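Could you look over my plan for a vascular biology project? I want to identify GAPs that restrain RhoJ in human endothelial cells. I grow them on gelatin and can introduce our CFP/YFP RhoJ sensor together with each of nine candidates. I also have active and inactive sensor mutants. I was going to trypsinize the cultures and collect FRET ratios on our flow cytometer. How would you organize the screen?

Plan to measure the GAPs while the cells are still on their gelatin. Trypsinizing can shut a wild-type sensor down before it reaches the cytometer, leaving a real GAP nothing to reduce. Overexpressed sensor for the related GTPase TC10 goes from nearly maximal to baseline this way in HEK293T cells. Your system may differ, so settle that first.

1. Express the wild-type sensor and each mutant separately. Image some cells attached and others freshly trypsinized.
2. Subtract background and divide acceptor by donor emission to get R. Within each preparation, compute (R − R_inactive)/(R_active − R_inactive).
3. If the wild type scores near one attached and near zero detached, run the screen by ratio imaging of monolayers. Use the cytometer for GAPs only if the score stays high after harvest.
4. Compare each candidate with sensor alone in at least three independent transfections, including a known GAP. If that control fails, you cannot interpret negatives.

Should harvesting lower the baseline, your cytometer protocol would suit a later search for GEFs, which raise the ratio.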